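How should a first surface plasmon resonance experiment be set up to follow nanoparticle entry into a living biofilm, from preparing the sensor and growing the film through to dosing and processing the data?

Start with a thin film and an undosed reference channel, because SPR only senses particles within a few hundred nanometres of the gold.

1. Disinfect a new gold chip and compatible tubing with 70% ethanol, then rinse with sterile water.
2. Record a baseline in medium at constant temperature, prewarming it to prevent bubbles.
3. Inoculate both channels at an OD600 near 0.1, allow an hour for attachment, then flow at 10 to 50 µL/min for 6 to 16 hours, or longer if needed.
4. Once dip angle and depth plateau, dose one channel with about 100 µg/mL particles in the same medium. Record full scans every few minutes, ideally for 24 to 48 hours, then rinse.
5. Fit the unscaled dips for angle and minimum reflectivity, subtract the reference and report onset time and final shift for both. Use a sustained reflectivity rise as your early readout, since scattering particles make the dip shallower, while film loosening can lower the angle for hours despite penetration.

Test the particles on bare gold beforehand to confirm detectability, as weak scatterers may barely change the dip depth. Verify penetration by confocal, since film restructuring can also raise the minimum.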